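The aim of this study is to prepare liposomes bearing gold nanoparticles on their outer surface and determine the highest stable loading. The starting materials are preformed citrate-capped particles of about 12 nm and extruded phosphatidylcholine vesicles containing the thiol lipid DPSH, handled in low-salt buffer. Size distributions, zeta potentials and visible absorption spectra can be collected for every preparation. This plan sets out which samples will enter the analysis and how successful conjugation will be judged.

**Entry criterion.** Only vesicles that are positive before mixing will enter the loading series. Thiol content is insufficient, because the phosphate of DPSH gives the membrane a negative charge that keeps citrate gold out of bonding range. We will therefore measure zeta potential in 10 mM Tris first. Negative batches will be reformulated as DOPC, DOTAP and DPSH at 65:25:10 by mass, which should give nearly +40 mV at pH 7.

**Preparation.** We will introduce 100 µL of liposomes (3 mg/mL) into 220 µL of stirred colloid (approximately 1 mM gold atoms) and continue stirring for two hours at room temperature. Further samples will bracket this ratio.

Where composition cannot change, liposomes at 9 mg/mL will receive 1 M HCl until they read positive, potentially near pH 2. They will be added at the same volume ratio in 50 µL aliquots at three-minute intervals, stirred for two hours and dialyzed overnight against cold Tris, followed by a pH check. The colloid will never be acidified separately, as it would aggregate.

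**Classification.** Bare vesicles and gold alone will serve as references. Attachment will require all of the following:

1. The Z-average exceeds that of bare vesicles by roughly 15–45 nm.
2. Polydispersity remains near or below 0.2, with neither a gold peak nor an aggregate peak.
3. For DOTAP samples, the liposome-subtracted plasmon maximum moves about 10 nm to longer wavelength, and zeta potential declines to around +15 mV. Final zeta potential will not be scored for acid-treated samples.

A lowered Z-average with two peaks will be read as free gold, even if the fitted vesicle peak has risen. We will select the highest loading that passes.

**Interpretation.** The thresholds are provisional because they rest on one particle size and a narrow range of formulations. A size increase will not be reported as complete coverage. Evidence for Au–S bonding is indirect, and DOTAP itself binds gold, so any covalent claim will require comparison with a matched thiol-free control.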